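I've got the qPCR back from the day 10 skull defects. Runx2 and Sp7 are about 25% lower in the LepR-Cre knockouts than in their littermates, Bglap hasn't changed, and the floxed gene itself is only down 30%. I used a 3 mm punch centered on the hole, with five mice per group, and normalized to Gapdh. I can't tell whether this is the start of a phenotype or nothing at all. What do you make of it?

I'd call it inconclusive. A 25% drop is only about 0.4 cycles, within ordinary variation for five mice normalized to Gapdh alone, and day 10 is early for Bglap to separate.

The 30% fall in your floxed gene is the thing to resolve. Most likely, uninjured bone and untargeted cells in the punch dilute the deletion. Alternatively, LepR-lineage cells contribute little here, or recombination is incomplete.

Add two reference genes, such as Hprt and Tbp, using your existing cDNA. Then stain reporter sections for Osterix. If many defect osteoblasts are labeled, check deletion in sorted cells and use a tighter punch. If few are, consider Gli1-CreERT2. Let bone formation at four to six weeks, with about ten per group, decide whether there's a phenotype. MicroCT can suffice if labeling covers the outer surface, leading edge and dural surface. Otherwise, trace new bone at the labeled sites on sections, since total volume can hide a local loss.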